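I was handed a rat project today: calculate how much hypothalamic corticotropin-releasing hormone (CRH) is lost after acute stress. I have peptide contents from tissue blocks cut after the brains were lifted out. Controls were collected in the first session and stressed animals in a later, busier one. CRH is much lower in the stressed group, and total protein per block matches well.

Before calculating 1 − stressed/control, I need to think about where CRH sits. Much of it is stored in terminals in the median eminence, a tiny structure that can tear off with the pituitary stalk as the brain is lifted. Hurried removal could therefore imitate secretion. Total protein comes from the whole block and would hardly register the loss. I need a control confined to the same place.

My priority is finding out whether anyone recorded an intact median eminence before homogenizing. If so, I will exclude blocks on anatomy alone and tabulate exclusions by group. If not, I can report recovered amounts and this alternative explanation, but no depletion percentage.

For a repeat, I will interleave the groups, map CRH and any proposed reference by double labeling, and score every block before extraction. I don't know the artifact's size here, so I will compare whole and deliberately trimmed control blocks. Separate stained specimens can show whether terminals remain but have emptied. A claim about release will also need timed measurements of secreted hormone.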